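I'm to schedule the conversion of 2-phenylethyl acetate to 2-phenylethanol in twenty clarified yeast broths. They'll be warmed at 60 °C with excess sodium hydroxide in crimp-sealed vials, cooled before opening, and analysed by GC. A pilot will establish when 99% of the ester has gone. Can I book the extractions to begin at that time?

Escape of volatile ester is the obvious worry, but the vials stay sealed until cool. More interesting is that I'd be timing a product by its precursor's disappearance. That overstates progress when material can accumulate between the two. It is probably why berberine keeps forming in heated broth long after most canadine has gone, and why that reaction must be followed to a product plateau.

Is there anywhere for my material to wait? Hydroxide cleaves a simple ester through a fleeting tetrahedral intermediate, which never builds up. The alcohol therefore appears as the ester goes, and further warming could recover only the last 1%.

I'll take the time from the ester pilot, warm all twenty together, and book the extractions to follow as soon as they cool.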